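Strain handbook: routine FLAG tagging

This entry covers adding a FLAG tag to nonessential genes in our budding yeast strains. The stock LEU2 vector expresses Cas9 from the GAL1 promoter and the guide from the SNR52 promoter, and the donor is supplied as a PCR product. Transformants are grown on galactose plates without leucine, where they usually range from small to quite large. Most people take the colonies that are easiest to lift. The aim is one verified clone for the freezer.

1. Check the map. Large colonies become suspect when a vector carries two GAL1 promoters, because recombination between the copies tends to give fast growers that are seldom edited. Ours has one, so that event cannot occur and ordinary picking applies.

2. Take eight to twelve well-isolated colonies of any convenient size, including large ones. Single-GAL1 vectors also produce uneven colonies, and that alone does not justify hunting for small ones.

3. Restreak each candidate, so that the final stock descends from a single cell.

4. Amplify across the insertion with primers lying outside the donor's homology arms. This prevents leftover donor from being scored as a correct insertion.

5. Send only clean products of the expected length for sequencing, because a band cannot confirm the reading frame.

6. Let the verified clone lose the plasmid, and check its growth against the parent before freezing. A lasting defect may indicate a petite or a poorly tolerated tag.

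7. Repeat the promoter count whenever you change vectors, since a second GAL1 copy would change step 2.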